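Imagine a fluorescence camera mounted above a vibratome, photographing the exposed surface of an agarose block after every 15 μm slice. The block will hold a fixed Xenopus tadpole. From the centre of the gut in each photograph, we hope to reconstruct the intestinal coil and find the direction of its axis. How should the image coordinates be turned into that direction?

Photograph i records the true position plus an offset d_i. Any movement between photographs is therefore anatomical change plus offset change, and gut outlines alone cannot separate the terms.

Small offset changes can also add up. Serial two-photon stacks of agarose-embedded tumours from the TissueCyte 2000 show steps within about 20 μm and totals of up to a few hundred microns. Should this camera rig share that behaviour, the coil would tip artificially.

We need an object whose anatomical term vanishes, and a sphere qualifies because all its slices are centred alike. Surround the tadpole with fluorescent beads about 90 μm in diameter. For bead b, with measured centre x and uncertainty σ, the difference x_bi − x_bj estimates d_i − d_j with variance σ_bi² + σ_bj². Setting d_1 = 0, we therefore minimise

Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²).

Solve likewise for y, then plot offsets against depth. Leave negligible ones alone. Subtract larger ones if all sides share them, and check that unused beads are vertical. Because beads cannot reveal the tadpole slipping within the agarose, photograph it in the intact block first and accept the axis when those views agree.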